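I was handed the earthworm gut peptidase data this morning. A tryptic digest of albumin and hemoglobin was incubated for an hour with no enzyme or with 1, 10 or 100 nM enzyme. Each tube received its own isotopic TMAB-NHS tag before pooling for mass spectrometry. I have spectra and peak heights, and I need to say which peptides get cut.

I can't equate disappearance with cutting. Contaminants in each tag preparation may iodinate Tyr and His or cyanylate Cys, draining channels unevenly. I'll search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da), then set aside every peptide with any of those residues. Unmodified forms must go too, since those are the peaks being drained, even when I detect no side product. That may cost half my list. For the rest, I'll compute 1 − enzyme/control and require a dose trend. I'll report those three residues as untested.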